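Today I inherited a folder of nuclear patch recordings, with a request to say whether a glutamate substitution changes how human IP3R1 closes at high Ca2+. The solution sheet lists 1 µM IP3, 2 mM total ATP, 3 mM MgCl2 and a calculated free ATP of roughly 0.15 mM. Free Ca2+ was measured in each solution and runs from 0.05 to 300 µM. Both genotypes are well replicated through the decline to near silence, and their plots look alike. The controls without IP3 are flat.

Before trusting two similar curves, I should ask whether the solution could have made them similar. That can happen when free ATP is saturating, as with 5 mM Na-ATP and no magnesium, where an inhibition mutant may pass for wild type.

Here the magnesium exceeds the ATP and binds most of it. What tunes the receptor is the free portion, and 0.15 mM sits at about the type 1 EC50. These channels were not saturated, so I have no reason to request new recordings at lower ATP. The Ca2+ series also goes far enough to show closure.

I will do the ordinary analysis. First I will extract open probability from each patch. Then I will fit the ascent and descent separately using Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with plateaus A1 and A2, midpoint K and slope p. I will compare the genotypes' parameters with confidence intervals. If they agree, my report will say that inhibition is not detectably altered in this solution, and will give the precision of that estimate.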